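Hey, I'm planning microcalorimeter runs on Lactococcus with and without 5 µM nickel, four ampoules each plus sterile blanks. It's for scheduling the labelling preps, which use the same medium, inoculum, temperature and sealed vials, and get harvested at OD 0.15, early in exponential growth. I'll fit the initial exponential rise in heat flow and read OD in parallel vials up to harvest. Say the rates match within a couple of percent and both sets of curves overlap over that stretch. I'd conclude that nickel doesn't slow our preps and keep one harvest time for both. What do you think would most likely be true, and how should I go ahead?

The claim here is narrow: nickel doesn't delay these cultures on their way to OD 0.15. I first wonder whether heat could mislead me, since Lactococcus can keep fermenting sugar without growing in proportion. Nickel might change the heat released per cell, but the parallel OD readings check biomass independently, so matching heat curves would not be carrying the conclusion alone. Equal rates could also hide different lags, but overlapping curves rule that out, provided both are timed from inoculation.

Next I think about what the medium and containers contribute. Peptides, amino acids and phosphate can bind nickel, so the free concentration may be well below 5 µM. Steel ampoules, if used, could add a trace of nickel to the controls. Both would matter for a general statement about nickel tolerance, but the preps share the tested medium and vials, so they get the same exposure. Sealing changes the oxygen supply, and that too is shared. Heat from the medium or closures should show in the sterile blanks, and so little nickel cannot add meaningful turbidity.

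Could toxicity emerge later, as lactic acid accumulates and changes metal binding? It could, but the cells will have been harvested by then, and the measurements cover the whole period that matters. As for the remaining uncertainty, a two percent rate difference over five doublings amounts to a tenth of a doubling, or about seven percent in harvest density, and the overlapping OD curves constrain that directly.

If the results come out as described, I am confident that the likeliest explanation is the plain one: 5 µM nickel does not appreciably slow growth to OD 0.15 under these conditions. I would go ahead as planned and use one harvest time for both preps.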